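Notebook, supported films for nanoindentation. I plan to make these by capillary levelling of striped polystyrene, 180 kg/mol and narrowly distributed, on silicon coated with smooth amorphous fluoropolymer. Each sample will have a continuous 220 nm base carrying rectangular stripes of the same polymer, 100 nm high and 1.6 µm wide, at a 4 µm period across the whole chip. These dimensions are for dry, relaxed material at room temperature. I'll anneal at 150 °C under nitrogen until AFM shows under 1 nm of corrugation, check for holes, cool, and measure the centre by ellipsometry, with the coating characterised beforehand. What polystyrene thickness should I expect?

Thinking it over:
The stripes cover 1.6 µm of every 4 µm, or 40% of the surface, so spreading their 100 nm height evenly adds 40 nm to the 220 nm base. That gives 260 nm, provided the polymer keeps its volume and stays where I measure it.

Could the volume change? Polystyrene expands on heating to 150 °C, but my starting dimensions and final measurement both refer to room temperature. The material is already dry and relaxed, so there is no solvent to lose, and chains of 180 kg/mol will neither evaporate nor degrade appreciably under nitrogen at that temperature. A different cooling history could shift the glass density by a few tenths of a percent, which amounts to about a nanometre at most.

Dewetting deserves more thought, since polystyrene does not wet a fluoropolymer. However, even the thinnest regions start at 220 nm, where van der Waals forces are far too weak to amplify ripples against surface tension at this period. The troughs will fill rather than rupture. Dust could nucleate isolated holes, but my planned inspection covers that. The film may also retract from the chip edges, though the displaced material should collect in a local rim, far from the centre.

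The melt may slip on this coating, which would speed up levelling without changing how much polymer lies within each period. Because the pattern spans the whole chip, there is also no unpatterned region for the extra material to drain into. Entanglement makes the flow slow, but I am stopping on measured flatness, so I needn't know the viscosity. With under 1 nm of corrugation left and the coating already characterised, ellipsometry should see a simple uniform layer.

I expect 260 nm of polystyrene at the centre, and I am confident of that to within a couple of nanometres if the stated dimensions are accurate. I'll run the anneal as planned.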